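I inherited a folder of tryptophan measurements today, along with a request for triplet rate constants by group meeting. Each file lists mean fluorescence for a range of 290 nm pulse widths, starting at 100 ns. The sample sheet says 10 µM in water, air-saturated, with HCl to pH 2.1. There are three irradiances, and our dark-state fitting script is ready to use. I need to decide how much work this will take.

These curves arise because molecules change state during a pulse, and each point averages their brightness up to that width. Triplet build-up pulls the signal down at 1–3 µs. But excitation probably also makes the carboxyl group shed its proton, producing a zwitterion about three times brighter than the cation. With only HCl present, recovery is slow, and the signal is pushed upward across 0.5–10 µs. Our script would read the sum as a weak or absent triplet.

That means I need fresh measurements, above all with 40 mM HEPES. It looks odd at pH 2.1, but I want it for proton exchange. Near this pH, the exchange rate is roughly 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES], so 40 mM makes it about forty times faster and moves it well clear of the triplet.

I'll weigh 0.238 g for a 25 mL flask, keep tryptophan at 10 µM, and adjust with HCl before filling to the mark. I'll also make a ladder from 0 to 40 mM and run it at the top irradiance. I want the last few curves to overlap, as leftover brightening could lurk inside a decay.

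For the real data, I'll use a 1% duty cycle, span 5–90 kW/cm², and purge one sample with argon to boost the triplet.

The global model needs a triplet, a 60–100 µs radical and a slower dark state. Below saturation, I multiply excitation rate, fluorescence lifetime and crossing rate to get b = σΦ·τ·kisc. With decay rate kt, the triplet relaxes at b + kt with amplitude b/(b + kt). I must enter τ for pH 2.1, since 3 ns could shrink kisc as much as threefold.

A neutral control in air should give kisc around 28 µs⁻¹ and kt around 0.74 µs⁻¹. Those are only guides in acid, where a 26 ns protonated triplet would escape me entirely.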